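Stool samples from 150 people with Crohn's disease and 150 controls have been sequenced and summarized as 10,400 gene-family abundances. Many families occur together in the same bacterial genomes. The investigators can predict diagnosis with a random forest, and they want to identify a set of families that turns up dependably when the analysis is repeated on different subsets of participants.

Genes sharing genomes rise and fall together, so chance partly determines which one a tree uses. If a family passes selection with probability q, it passes ten independent selections with probability q¹⁰. For q = 0.99 that is about 0.90, but for q = 0.8 it is about 0.11. Real splits overlap, making this only illustrative, but modest instability clearly erodes consensus. Substitutes meanwhile preserve accuracy.

We therefore need a steady score. With case fraction p, node impurity is 2p(1−p). Sum each family's sample-weighted impurity decreases and normalize to obtain Gini importance. Reduce its noise by averaging 20 forests with distinct seeds and validation subsets within each of ten training splits. Keep families above the sorted curve's knee, refit for up to five rounds, and intersect the ten lists each round.

Redundancy also implies that, with easy separation, pruning can remove informative families at no cost in AUC. Hence inspect earlier rounds whenever the best round's list is tiny.

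That SHAP can yield smaller intersections does not follow from this algebra, and the empirical evidence is mixed. Estimate q for both metrics using the same splits.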